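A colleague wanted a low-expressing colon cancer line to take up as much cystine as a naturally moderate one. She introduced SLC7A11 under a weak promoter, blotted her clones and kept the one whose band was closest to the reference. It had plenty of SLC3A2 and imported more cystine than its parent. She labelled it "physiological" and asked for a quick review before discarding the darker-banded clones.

Review: She should keep the darker clones, because one may be the true match. Even modest amounts of added SLC7A11 tend to transport less than equal amounts of endogenous protein, probably because other transporters compete for SLC3A2. Neither plentiful SLC3A2 nor a gain over the parent excludes this.

She should measure linear-range radiolabelled cystine uptake in unstressed clones, parent and reference together, divide background-corrected counts per cell by the parent's, and choose the clone nearest the reference. The shortfall is known from only a few tagged lines, and this assay will reveal hers.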